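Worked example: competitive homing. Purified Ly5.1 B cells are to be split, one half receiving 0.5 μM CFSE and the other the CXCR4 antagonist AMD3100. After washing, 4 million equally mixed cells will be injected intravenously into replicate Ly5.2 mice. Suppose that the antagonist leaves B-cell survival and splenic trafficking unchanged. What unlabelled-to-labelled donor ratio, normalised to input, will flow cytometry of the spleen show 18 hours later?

Let's start with what we count. We gate on Ly5.1 donor B cells, which separates them from the Ly5.2 host, and then split them by CFSE. The unlabelled cells received AMD3100 and the labelled cells are our controls. We inject about two million of each, and dividing by the measured input ratio corrects any mixing error. Since the antagonist changes neither survival nor splenic trafficking, any departure from one has to come from something else.

The obvious asymmetry is that only the controls carry dye. If CFSE killed them or impaired their homing after injection, our denominator would shrink, and treated cells would seem to accumulate in the spleen or in any other tissue, such as Peyer's patches. Input normalisation would not correct that. How much loss would we need? A ratio of 1.5 requires selective loss of a third of the controls, and a ratio of 2 requires half. But 0.5 μM is a low dose, below those commonly used for lymphocyte tracking, and as a rough estimate we would expect a bias of a few percent at most. A dye swap could confirm that, but we have no reason to predict a substantial effect.

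Could labelled cells instead fade into the unlabelled gate? CFSE does lose brightness early as unbound dye and short-lived labelled proteins leave the cell. The remainder is stably attached, however, and resting B cells will hardly divide in 18 hours. We would need the signal to fall almost to autofluorescence, whereas it should remain clearly separated.

So we expect a normalised unlabelled-to-labelled ratio of about 1 in the spleen, with modest scatter between mice. Only a fraction of the injected cells will be recovered there, but that fraction should be essentially the same for both populations.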